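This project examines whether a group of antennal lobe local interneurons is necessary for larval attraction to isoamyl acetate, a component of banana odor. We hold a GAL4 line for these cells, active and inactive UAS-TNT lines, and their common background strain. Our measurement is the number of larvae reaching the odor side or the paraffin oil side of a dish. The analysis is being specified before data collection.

Most people would first take the dose that attracts wild type best and compare the driver's two TNT crosses. That could falsely implicate the interneurons, because even backcrossed active TNT larvae may respond poorly at that dose without any driver. Support for this concern is narrow, so our pilot will test it directly.

The pilot will cover several concentrations using three controls: driver with inactive TNT, and each TNT line crossed to the background strain. The lowest concentration attracting all three strongly and about equally becomes the fixed test dose.

We will then test these alongside silenced larvae, using about 20 dishes of 50 per genotype. Preference is the odor count minus the oil count, divided by their sum. After a two-way ANOVA on driver presence and TNT form, silenced larvae must score significantly below both active TNT alone and driver with inactive TNT. We will estimate the active-minus-inactive difference with the driver, less that without it, with a confidence interval. An unrelated driver must preserve attraction, and conclusions will cover this dose alone.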